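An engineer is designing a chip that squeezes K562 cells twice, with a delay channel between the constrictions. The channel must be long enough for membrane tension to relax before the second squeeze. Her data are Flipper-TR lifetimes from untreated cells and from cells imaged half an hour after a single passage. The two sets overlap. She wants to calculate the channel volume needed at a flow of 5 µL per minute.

Suppose the excess lifetime relaxes as Δτ(t) = Δτ₀·exp(−t/T). When t greatly exceeds T, it vanishes whatever its starting size, so late images cannot determine T.

Paraformaldehyde can preserve differences in cells stained alive, making t the delay until fixation. Therefore, stain before squeezing and fix aliquots immediately and at staggered delays (4%, 15 minutes, room temperature). Subtract identically fixed untreated values and fit T. About 95% recovery takes 3T, giving a volume of 5 µL/min × 3T.

Signal retention is little tested, so first confirm that cells fixed while osmotically swollen read above fixed isotonic cells.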